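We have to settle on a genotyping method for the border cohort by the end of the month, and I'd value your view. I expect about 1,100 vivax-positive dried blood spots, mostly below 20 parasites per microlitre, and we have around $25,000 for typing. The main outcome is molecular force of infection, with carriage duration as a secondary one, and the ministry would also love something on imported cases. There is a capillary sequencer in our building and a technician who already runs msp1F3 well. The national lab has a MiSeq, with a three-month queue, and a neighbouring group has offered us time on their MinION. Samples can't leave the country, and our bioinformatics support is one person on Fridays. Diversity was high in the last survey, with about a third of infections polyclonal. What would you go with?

I'd use your capillary sequencer, with msp1F3 plus one or two diverse microsatellites such as MS16 and MS2. That tracks clones well enough for your main outcome, needs little bioinformatics, and should fit your $23 per sample.

Low density is the main risk, so pilot nested PCR on about 50 representative spots in duplicate now. Use those to set stutter thresholds and estimate dropout, then allow for missed clones in your model. Your force of infection will include relapses.

Relapse models can split one long infection into several short ones, and extra markers may only partly help. Report modelled carriage duration as a probable lower bound unless simulations of your design recover long durations.

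MiSeq amplicons resolve minority clones and relatedness better, but often struggle at these densities. I'd skip the MinION, which needs more support than you have.

For the ministry, collect travel histories and reserve about $6,000 for MiSeq on roughly 100 stronger samples. Book early, and promise little without cross-border reference data.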